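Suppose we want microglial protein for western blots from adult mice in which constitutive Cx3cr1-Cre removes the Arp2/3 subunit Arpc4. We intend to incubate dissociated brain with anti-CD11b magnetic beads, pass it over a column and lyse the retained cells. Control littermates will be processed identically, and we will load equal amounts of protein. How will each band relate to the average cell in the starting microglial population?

A band reflects only the cells the column retains. In adult mice of this genotype, flow cytometry shows that microglia stay CD45-low but divide into CD11b-high and markedly CD11b-low populations.

Let f be the CD11b-low share, and let a and b be the capture probabilities of low and high cells. From N cells, the column retains Nfa low cells and N(1 − f)b high cells. The low share in the lysate is therefore:

g = fa / [fa + (1 − f)b]

If the two populations contain amounts L and H of our protein per cell, the recovered mean is gL + (1 − g)H. Subtracting the true mean gives:

error = (g − f)(L − H)

For a protein that differs between the populations, this error vanishes only when capture is equal. Equal loading cannot correct it.

Dim staining does not tell us how many cells these particular beads would lose, so compare input, retained cells and flow-through by cytometry. Gate live CD45-positive singlets lacking CD3, CD19, Ly6C and Ly6G, and view all CD11b intensities against littermates. If the column depletes the low population, replace it with fluorescence sorting and collect both populations for blotting.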